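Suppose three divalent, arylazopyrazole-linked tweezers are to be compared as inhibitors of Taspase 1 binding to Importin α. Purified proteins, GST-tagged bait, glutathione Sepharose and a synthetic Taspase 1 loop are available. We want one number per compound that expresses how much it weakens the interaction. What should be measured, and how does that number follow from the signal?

Most people would first divide treated by untreated pull-down bands. That assumes the compound leaves the resin alone, yet most such tweezers stick to glutathione Sepharose. The ratio is usable only if washed, bait-free beads show no yellow colour or compound-dependent prey retention.

In solution, a labelled peptide tumbles more slowly when bound, raising its anisotropy r. Assume one-to-one binding, with total peptide F, total partner x and complex C. Then KD = (F − C)(x − C)/C. Setting S = F + x + KD gives C = [S − √(S² − 4Fx)]/2.

Assuming free and bound peptide are equally bright, r = r0 + (rmax − r0)C/F, where r0 and rmax are their respective anisotropies. Tweezers quench, so record intensity too. A competitor makes binding require more partner, which we model as a larger apparent KD.

Therefore preincubate 50 nM Cy5-labelled loop with 20 µM compound, titrate Importin α to saturation with both held constant, and fit. Rank by apparent KD divided by uninhibited KD, tying unresolved values. Since peptide may be easier to block, confirm the leader on full-length protein without resin.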